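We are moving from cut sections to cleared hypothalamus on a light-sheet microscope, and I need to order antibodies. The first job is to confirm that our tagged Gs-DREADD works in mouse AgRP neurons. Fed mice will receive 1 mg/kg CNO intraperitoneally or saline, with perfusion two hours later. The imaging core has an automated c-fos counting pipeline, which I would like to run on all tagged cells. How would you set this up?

Order an antibody to phosphorylated CREB (pCREB). At two hours, Gs-DREADD activation in these neurons raises pCREB without detectably raising c-fos, perhaps because CREB phosphorylation alone drives Fos too weakly. Imaging more cells will not make c-fos a sound test, and you could reject a receptor that drives days of feeding.

Check antibody penetration using tissue from a mouse fasted for 20 hours. Then score the percentage of tagged cells with pCREB per fed mouse, comparing CNO with saline and including reporter-only mice given CNO. Retune the pipeline for pCREB and judge the receptor on that.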